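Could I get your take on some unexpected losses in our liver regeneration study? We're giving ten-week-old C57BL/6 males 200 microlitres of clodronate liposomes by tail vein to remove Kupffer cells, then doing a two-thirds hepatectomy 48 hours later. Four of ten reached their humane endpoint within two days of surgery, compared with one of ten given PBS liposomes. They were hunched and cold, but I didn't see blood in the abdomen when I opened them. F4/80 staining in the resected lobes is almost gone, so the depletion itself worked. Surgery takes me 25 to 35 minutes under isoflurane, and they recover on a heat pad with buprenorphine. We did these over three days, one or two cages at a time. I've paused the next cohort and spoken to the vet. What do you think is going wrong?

My best bet is the depletion itself, although four versus one could be chance. In order, I'd consider:

1. Kupffer cell loss weakens regenerative signalling and bacterial clearance. Check remnant histology, Ki67 and bilirubin, and culture any future cases.
2. Hypothermia or hypoglycaemia may tip them over. Monitor both, warm throughout surgery, aim for 20 minutes, and give 0.5 mL warm subcutaneous dextrose saline plus wet food.
3. A high ligature may obstruct venous outflow, leaving a dark, congested remnant. Tie further from the cava.

First, check whether losses cluster by day or cage, which would suggest technique or infection. Then agree a small pilot with your vet, mixing treatments within cages and including clodronate plus sham surgery. If losses persist, try 100 microlitres, rechecking F4/80, or a smaller resection.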